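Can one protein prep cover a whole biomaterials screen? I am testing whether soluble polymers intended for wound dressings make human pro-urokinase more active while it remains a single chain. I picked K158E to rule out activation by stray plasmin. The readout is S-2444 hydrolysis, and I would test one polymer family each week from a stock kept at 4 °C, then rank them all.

Possibly, but with that storage your last polymers could win simply because the protein is older. Urokinase seems able to cleave after Glu158 even though plasmin fails to, creating active two-chain enzyme in the fridge.

Keep the prep in 10 mM benzamidine from the outset. Just before each screen, pass a portion through a size exclusion column into inhibitor-free buffer and start the reactions without delay. Neither this cleavage nor weeks of protection is firmly established, so include polymer-free wells every time. If their rate rises beyond replicate scatter, purify again.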